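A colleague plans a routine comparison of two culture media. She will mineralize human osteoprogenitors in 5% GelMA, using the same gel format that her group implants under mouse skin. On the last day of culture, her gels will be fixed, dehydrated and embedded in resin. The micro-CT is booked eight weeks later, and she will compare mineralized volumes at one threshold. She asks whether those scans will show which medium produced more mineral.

The usual approach is to scan whenever convenient, and its flaw appears when such gels spend the wait under mouse skin. There they lose their CT signal within weeks and form no bone unless BMP-2 is added at implantation. Her gels will spend the wait in resin, with no living cells to sustain and no fluid or host tissue to remove mineral. The scans will therefore show what was present when culture ended. She should keep the booking and compare the two media as planned.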